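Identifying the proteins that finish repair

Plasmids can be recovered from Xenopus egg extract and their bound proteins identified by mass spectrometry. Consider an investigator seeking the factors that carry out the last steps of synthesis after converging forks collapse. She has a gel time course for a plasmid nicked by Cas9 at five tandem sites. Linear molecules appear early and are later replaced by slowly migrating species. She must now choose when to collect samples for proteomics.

The customary choice is to maximize breakage and sample as the linear band fades, but this may capture a reaction that never finishes. Clustered Cas9 targets can suppress completion while still allowing broken DNA to form large products. Persistent Cas9 binding is a plausible, unconfirmed cause. The resulting protein list could lack the very factors being sought.

The investigator should first change how the nicks are made. Five same-strand nicking-endonuclease sites are interleaved with six tet operators, repeating every 23 bp. After nicking, gel purification removes the enzyme. Tet repressor, prebound for an hour and also supplied in the extract, inhibits ligation, so nearly every plasmid undergoes collapse and remains repairable. A single Cas9 target also permits repair, although collapse is inefficient and results vary widely.

She should then verify completion. Early linear and circular monomer signals give the collapsed fraction, f = 2L/(L + C). In digests of phenol–chloroform-purified DNA, the nick-spanning fragment is normalized to a control fragment and to a no-collapse reaction. Proteomic samples belong in the interval when this value climbs above 1 − f/2, adjusted for replication efficiency.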